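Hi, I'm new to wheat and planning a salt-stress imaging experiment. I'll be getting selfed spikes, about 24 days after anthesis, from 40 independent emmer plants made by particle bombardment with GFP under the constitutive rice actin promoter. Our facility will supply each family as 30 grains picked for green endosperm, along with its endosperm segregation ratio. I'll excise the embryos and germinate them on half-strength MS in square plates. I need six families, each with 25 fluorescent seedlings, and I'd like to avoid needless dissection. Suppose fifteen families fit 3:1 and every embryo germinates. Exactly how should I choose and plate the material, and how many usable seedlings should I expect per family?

The genetics behind the facility's selection is sound. Embryo and endosperm arise from genetically matching gametes, so green endosperm almost always marks a transgenic embryo. The nulls have already been removed, and multiplying 30 by three quarters would count that loss twice. On inheritance alone, six families and 180 dissections would suffice.

The weak step is equating a transgenic embryo with a fluorescent seedling. Bombardment often inserts several rearranged copies at one locus, which can segregate 3:1 while remaining prone to silencing. Endosperm is less methylated than the embryo and develops separately, so such a locus could stay active there while shutting down in the seedling, even with a constitutive promoter. Because this depends on the insertion, failures would cluster by family. Five spare grains would not rescue an affected family, and nothing the facility scores would identify it.

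Other objections matter less. Hemizygotes may be dimmer than homozygotes, but a well-expressed actin promoter should make both visible. Parental chimerism mainly changes the proportion of carriers, which selection has already dealt with. Chlorophyll can obscure GFP in leaves, but roots are easy to score.

At 24 days the embryo is developed enough to inspect as it is excised, provided it is clear of glowing endosperm. A silent family therefore need cost only a few dissections. Silencing after germination would escape that inspection, which justifies a small reserve.

Work through the 3:1 families, checking each isolated embryo for GFP and abandoning a family once three are dark. Plate all green embryos from eight passing families, ten per plate, scutellum down, and keep the six best with at least 25 fluorescent seedlings. Expect roughly 27 to 30 per retained family from about 260 dissections. I am moderately confident of that yield, while unchecked families risk giving none.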